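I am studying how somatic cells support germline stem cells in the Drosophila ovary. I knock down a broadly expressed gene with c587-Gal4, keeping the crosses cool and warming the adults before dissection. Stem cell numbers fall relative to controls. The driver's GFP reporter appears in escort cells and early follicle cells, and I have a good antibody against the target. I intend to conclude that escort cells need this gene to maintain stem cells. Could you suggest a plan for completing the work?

Your gene is broadly expressed, so cap cells probably make it, and c587 RNAi can deplete them although they show no GFP. This can happen even with rearing at 18°C and an adult shift to 29°C, probably through weak Gal4 activity or earlier larval expression. Your stem cell loss could therefore originate in cap cells, escort cells or both.

First, stain for the target under your phenotyping schedule. Identify cap and escort cells using PZ1444, position and shape. For each type, divide background-subtracted knockdown intensity by background-subtracted intensity in the same type in controls. Use germ cells as the staining reference if they express the protein, and keep cap cells out of that role.

Repeat with an independent hairpin, and stain before warming to detect early depletion. Gal80ts can limit developmental knockdown but will not stop weak adult activity.

Cap cell depletion is documented for few proteins, so your staining decides the matter. If it appears, name all depleted cell types in your conclusion until another driver or cell-specific rescue, also verified by staining, separates them.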